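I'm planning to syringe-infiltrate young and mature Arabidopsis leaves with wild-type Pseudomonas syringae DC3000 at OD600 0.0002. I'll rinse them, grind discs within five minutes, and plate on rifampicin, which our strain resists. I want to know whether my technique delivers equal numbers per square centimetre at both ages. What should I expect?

**Best answer:** Resident microbes are the obvious concern, but rifampicin should keep nearly all of them off your plates.

Your design does resemble those in which a probe alters its subject, as when recording pipettes possibly leak nucleotides that silence the nerve connections being counted. DC3000 can hide the greater resistance of mature leaves, probably because its coronatine suppresses salicylic acid defenses. Results differ among labs, so people comparing resistance should check with a coronatine-deficient strain.

That masking, however, needs time for defenses to affect bacterial growth. You're grinding within five minutes, so whatever coronatine might start doing, it cannot change how many cells went in.

Go ahead with the wild type. Expect counts to track the liquid taken up per area, and to be similar if both ages take up similar volumes. Flood each sampled patch completely, punch equal discs, and compare log CFU/cm² with a confidence interval.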